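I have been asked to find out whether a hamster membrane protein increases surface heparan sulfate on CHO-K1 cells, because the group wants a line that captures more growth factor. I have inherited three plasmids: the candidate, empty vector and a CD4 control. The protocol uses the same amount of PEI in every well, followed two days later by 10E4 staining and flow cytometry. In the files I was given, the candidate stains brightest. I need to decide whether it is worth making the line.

My first instinct is to add replicates at the same PEI dose. But PEI binds heparan sulfate proteoglycans and drives their uptake, so both controls may be depleted. A candidate that merely slowed that loss would win every replicate and might do nothing in a stable line.

So I will make Lipofectamine my main comparison, running all three plasmids with each reagent beside untreated cells. I will lift everything together without trypsin. First I must check that Lipofectamine with empty vector stains like untreated cells, since lipids can engage proteoglycans too. If it doesn't, I will try electroporation. I also need similar surface expression with both reagents, judged with a probe that doesn't bind heparan sulfate.

From background-subtracted medians, I will calculate R = candidate / empty vector, then log(R with PEI) − log(R with lipid), with a confidence interval across independent transfections.

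I will recommend the line if staining rises with both reagents and exceeds untreated cells. A PEI-only recovery toward untreated levels would suggest protection. Evidence for such protection is slim, so my own wells must decide.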